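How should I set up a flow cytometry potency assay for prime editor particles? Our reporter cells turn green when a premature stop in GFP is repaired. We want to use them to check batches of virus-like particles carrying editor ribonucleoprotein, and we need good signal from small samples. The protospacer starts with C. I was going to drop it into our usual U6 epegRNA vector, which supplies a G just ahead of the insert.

Best answer: Sort out the spacer before tuning the cytometer. Your vector would turn a 20-base insert into a 21-base spacer. That is often harmless with sustained expression, but particles deliver a small, transient supply in which the epegRNA tends to be limiting. The overhang probably hampers loading and may slow nicking. At susceptible targets, expect severalfold less editing, and therefore fewer green cells.

Insert only protospacer positions 2–20, letting the vector's G occupy position one. Also build the native C-starting 20-mer in a backbone without that G. Keep your planned construct as a comparator, and sequence all three junctions.

Produce and concentrate them together, match doses by capsid ELISA, and treat replicate wells across a dilution series. After about three days, compare the green fractions below saturation. Confirm by sequencing, dividing correct, indel-free reads by total aligned reads.

Support for this comes from only a handful of targets, and a C start may be transcribed less well, so test before fixing the assay design.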